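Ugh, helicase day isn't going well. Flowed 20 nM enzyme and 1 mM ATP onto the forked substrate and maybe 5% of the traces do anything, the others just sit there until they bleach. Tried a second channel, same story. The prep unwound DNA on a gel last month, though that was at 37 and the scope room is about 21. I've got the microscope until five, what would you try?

My best bet is the temperature, compounded by too little enzyme loading. Preincubate 100 nM helicase on the surface for five minutes without ATP, then start recording and flow in 2 mM fresh ATP with 5 mM MgCl2. Keep enzyme in that flow, and keep the salt around 25 to 50 mM. If it's a ring helicase that needs nucleotide to load, preincubate with ATPγS. Warm to 30 to 37 °C if you have an objective or stage heater, since prewarmed buffer cools almost immediately.

The dyes may also be bleaching before anything happens. Leave the laser off for ten minutes after adding ATP, then count spots in fresh fields against a no-ATP channel. If unwinding releases a labeled strand, extra spot loss means it's working slowly, so switch to lower power and time-lapse imaging.

Meanwhile, have someone repeat the gel assay with today's aliquot and fork, in gel buffer and imaging buffer, at both 21 and 37 °C. Failure only at 21 means you need heat, and failure only in imaging buffer means you should match the gel conditions. If everything fails, try a fresh aliquot and ATP, then suspect the labeled fork. If everything works, suspect enzyme sticking to the surface and block with 0.1 mg/mL BSA.

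If nothing moves by four, spend the last hour on an enzyme titration without ATP, looking for FRET or brightness changes that indicate binding.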